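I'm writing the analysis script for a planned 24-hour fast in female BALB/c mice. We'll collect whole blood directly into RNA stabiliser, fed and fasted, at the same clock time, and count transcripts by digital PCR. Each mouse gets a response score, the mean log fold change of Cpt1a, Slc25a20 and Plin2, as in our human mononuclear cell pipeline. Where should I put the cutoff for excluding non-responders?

People will warn you about circadian variation, but your matched collection times take care of that.

Before picking a threshold, consider that the score was built for another species and cell preparation. An average of markers works only if they still move in the assumed direction. If some stop moving and another reverses, the score can rank true responders last.

That could happen to yours. In peripheral blood mononuclear cells (PBMCs) of male C57BL/6 mice fasted for 24 hours, these PPARα targets can depart from the human pattern, with no clear rise in Cpt1a or Slc25a20 and a fall in Plin2. A successful fast would then tend to score below zero, and a positive cutoff could exclude most of your animals. The reason isn't known and findings conflict between labs. With a different sex, strain and sample type, treat it as a suspicion to test.

In mouse PBMCs, the better confirmation is SREBP-1 pathway repression, seen as decreases in Srebf1, Insig1 and Scd1. Pilot those beside your current three in whole blood from your own females, checking that fed counts are high enough to reveal a drop. If they fall, build the score on them, with lower values indicating a response. Judge it at group level, since mice with low baselines tend to fall less, and base individual exclusions on independent evidence of a failed fast, using weight, glucose and β-hydroxybutyrate.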